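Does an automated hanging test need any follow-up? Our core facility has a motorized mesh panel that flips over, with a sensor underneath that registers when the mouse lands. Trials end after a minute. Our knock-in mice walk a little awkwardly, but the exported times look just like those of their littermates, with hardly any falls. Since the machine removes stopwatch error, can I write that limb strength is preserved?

Your sensor registers only the landing, and the mesh offers holds everywhere. A mouse roaming upside down therefore gets the same score as one wedged in place by its hind feet and tail. Better timing cannot separate them, and a substantial deficit remains possible.

Aim a camera at the panel and score movement time, hind paw hooking and tail wrapping. Then take away the extra holds. Mount a metal rod, 3 mm thick and about 90 cm long, between posts some 60 cm above cushioning. Let each mouse grip it for three trials of up to a minute, noting falls, whether the hind feet come up and whether it travels. Arrival at a post counts as success. Healthy mice usually work their way along underneath, while impaired ones tend to dangle.

Compare genotypes trial by trial, censoring successes if they are common, and confirm that practiced controls mostly succeed. Bear in mind that the rod also taxes coordination. For now, write that mesh times were similar but strength is unresolved, because compensation or the time limit could hide weakness.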